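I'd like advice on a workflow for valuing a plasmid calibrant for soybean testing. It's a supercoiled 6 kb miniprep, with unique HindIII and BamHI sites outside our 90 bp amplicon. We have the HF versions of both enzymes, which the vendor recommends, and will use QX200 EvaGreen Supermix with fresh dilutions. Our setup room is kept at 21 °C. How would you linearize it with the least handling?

The least handling means putting the enzyme straight into the supermix. That also means asking it to work in an unfamiliar buffer, in a cool room, and giving up your chance to inspect the product. Merging steps like this can hide a failure, because the second goes ahead whether or not the first has happened.

Any calibrant left supercoiled may amplify badly, producing rain and an underestimate. That assigned value would then carry its error into the soybean samples measured against it.

As it happens, both your enzymes leave plasmid mostly supercoiled after 15 minutes at room temperature in this mix, and both cut at 37 °C. ScaI-HF does cut at room temperature, if not quite completely. The reason isn't known, so a place on the vendor's list is no substitute for testing your enzyme, mix and temperature together.

Pick either enzyme and prepare two 22 µL reactions, each with 1× supermix, 5.5 U and about 140 ng of plasmid. Give one 15 minutes at 21 °C and the other 15 minutes at 37 °C. Run them on agarose next to the untouched miniprep and a digest in the enzyme's own buffer. You want the fast supercoiled band replaced by one at 6 kb. If the warmed reaction shows that, give your diluted calibrant the same incubation before droplet generation, and check that warming adds no positives to the blanks. If it falls short, digest separately and dilute the product into the mix.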